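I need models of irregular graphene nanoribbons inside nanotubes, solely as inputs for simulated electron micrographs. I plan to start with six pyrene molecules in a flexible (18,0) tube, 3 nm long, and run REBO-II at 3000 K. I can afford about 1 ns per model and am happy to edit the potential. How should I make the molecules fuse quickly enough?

An edited potential raises doubts about realistic rates, but you need only coordinates. What does concern me is making speed the goal. A preparatory step that helps in moderation can distort the final structure when taken further. Microscopists meet this when anchoring cells to a swelling gel: brief methacrolein treatment lets dense structures expand well, while long treatment leaves them undersized, probably through overfixation.

Your preparatory step will be weakening C–H bonds, since hydrogen otherwise stays put and blocks fusion. Yet hydrogen also terminates a ribbon's edges and keeps it flat. Shed too much and your micrographs will show cages or the beginnings of inner tubes.

The usable range is narrow, about 3.7–4.0 eV against the standard 4.53. Change just the exponent β of the C–H attraction, from 1.4344 to 1.54 Å⁻¹, for a 3.8 eV bond, and don't delete liberated hydrogen. Before making the whole set, try 1.50 through 1.57 in steps of 0.01. Choose the value that combines plentiful hexagons with a mean deviation from planarity near 0.7 Å and roughly three bound hydrogens for every ten guest carbons.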